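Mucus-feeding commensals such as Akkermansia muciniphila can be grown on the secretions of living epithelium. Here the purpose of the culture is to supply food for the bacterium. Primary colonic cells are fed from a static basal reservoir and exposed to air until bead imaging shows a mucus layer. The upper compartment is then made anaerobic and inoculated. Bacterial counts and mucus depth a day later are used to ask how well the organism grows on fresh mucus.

These readings require an intact epithelium. On conventional Matrigel-coated 0.4 µm polyester, a previously healthy sheet may disintegrate during anaerobic coculture, leaving bacteria to feed on debris and basal medium.

The better foundation is 8 µm polyester covered with dried collagen, without which the cells cannot become confluent. The membrane is activated with plasma (5 minutes), treated with 5% aminopropyltriethoxysilane (one hour), washed, treated with 1% glutaraldehyde (30 minutes), and air-dried. Neutralized collagen I (200 µL, 1 mg/mL) is gelled on it in a 12 mm mold at 37 °C, then dried at 40 °C for 5 hours or longer. The rinsed composite is fixed to an oxygen-impermeable insert, disinfected, and coated with 1% Matrigel.

Mucus should average roughly 100 µm but is thinner centrally, so both center and edge are measured. Evidence for the support is narrow and may not transfer to every bacterium. A preliminary run beside conventional inserts should therefore confirm complete cell coverage at the final time point.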